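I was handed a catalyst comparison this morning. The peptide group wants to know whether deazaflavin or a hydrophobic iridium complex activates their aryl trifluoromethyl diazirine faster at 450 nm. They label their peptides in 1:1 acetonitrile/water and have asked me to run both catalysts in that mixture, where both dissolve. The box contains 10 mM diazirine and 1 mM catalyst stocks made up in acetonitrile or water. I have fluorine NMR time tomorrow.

The usual approach is to put both catalysts in one solvent, and its weakness is that the solvent can harm one of them. With deazaflavin, that happens when plenty of DMSO is used to dissolve a hydrophobic rival. The illuminated catalyst converts DMSO to dimethyl sulfone, breaks down faster and looks worse than it would in buffer.

Here, though, the cosolvent is acetonitrile, and none of the stocks brings in DMSO. That reaction has nothing to feed on. The mixture is also the one they really label in, so performance in it is exactly what they need to know. I will run the comparison as requested.

1. I will put 980 µL of their mixture in each vial and add 10 µL of diazirine and 10 µL of one catalyst, giving 100 µM and 10 µM respectively. Each catalyst gets duplicate vials for every time point and a foil-wrapped control.
2. I will seal the vials and sparge each with argon for 10 minutes, because oxygen competes for the triplet state. Presaturating the gas with solvent will limit evaporation.
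3. I will irradiate at a fixed distance for 1, 2, 5 or 15 minutes. If I took only the last point, both reactions might be complete and I would learn nothing about speed.
4. I will add 4-(trifluoromethyl)benzoic acid to 100 µM and collect ¹⁹F spectra with identical settings, assigning the starting peaks from the controls.
5. I will divide the diazirine integral by the standard integral to get R, take R₀ from the wrapped vial, and calculate percentage conversion as 100 × (1 − R/R₀).
6. I will rank the catalysts directly from the early points, then ask the group to confirm the winner on a peptide under their normal conditions, since consuming probe does not guarantee strong labelling.

One shared solvent will do for this job.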